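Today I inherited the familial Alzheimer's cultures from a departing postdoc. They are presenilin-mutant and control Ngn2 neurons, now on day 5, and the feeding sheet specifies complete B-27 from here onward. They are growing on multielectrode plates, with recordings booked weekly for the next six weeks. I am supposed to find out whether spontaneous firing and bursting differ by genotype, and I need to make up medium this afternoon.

First, I'll put every line into the same complete medium and fix the interval between feeding and recording. A fresh feed can alter firing, so uneven timing could pass for a genotype effect.

I did pause over the B-27. Its antioxidants can apparently disguise a loss of spare respiratory capacity in young presenilin-mutant neurons. Had I been asked for oxygen consumption, I would switch to the minus-antioxidant version today and allow until day 20, or perhaps day 12 with miR-9/9* and miR-124. Even that effect is inconsistent across laboratories, and I would have to verify it with both supplements side by side.

But these plates are for counting spikes. My question doesn't depend on exposing an oxidative vulnerability, and complete medium is suitable for electrical measurements. The feeding sheet stands.

I'll let each plate equilibrate, record for equal durations, and apply one set of spike and burst criteria throughout. Then I'll summarize by well, check cell coverage and active electrode counts, and compare genotypes at matched ages across independent inductions.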